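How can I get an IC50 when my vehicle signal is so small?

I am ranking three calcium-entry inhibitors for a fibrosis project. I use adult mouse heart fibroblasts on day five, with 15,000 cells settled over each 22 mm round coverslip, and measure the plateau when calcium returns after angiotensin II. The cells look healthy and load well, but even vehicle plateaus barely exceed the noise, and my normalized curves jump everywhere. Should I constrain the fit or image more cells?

Neither will help much until the vehicle cells have entry to inhibit. Normalizing to a plateau near zero magnifies noise, and your plating is the first suspect. Divide 15,000 cells by πd²/4, about 380 mm², and you get roughly 40 cells/mm². After five days at that spacing, cardiac fibroblasts tend to resemble myofibroblasts. They can look healthy while releasing less Ca²⁺ and showing no detectable entry.

You need upwards of about 300 cells/mm² where you image, which you can reach with fewer cells than you use now.

1. Culture one heart's non-myocytes in a 25 cm² flask with 10% serum, replacing the medium after two hours.
2. Harvest at 24 hours with about three minutes of trypsin. Wash, count, and make a suspension of 1,000 cells/µL.
3. Spot 10 µL centrally on each dry coverslip, keeping its diameter to 6 mm or less. This small footprint is the essential change.
4. Give the cells 1–2 hours to stick in a humidified incubator. Don't let the spot dry. Slowly top up with 1–2 mL of medium.
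5. Substitute 0.01% BSA for serum for at least the last 24 hours.
6. Check nuclei per area, and confirm that a companion coverslip is mostly negative for α-SMA.
7. Measure small regions within single cells, skipping the spot's sparse border. Vehicle cells should spike with 100 nM angiotensin II in Ca²⁺-free buffer, then show a smaller plateau in 2 mM Ca²⁺.

Only then run your concentration series, on cultures matched for age and density. Express each baseline-subtracted plateau relative to vehicle from the same isolation, and fit the curves.

The density target has a narrow evidence base, so titrate it in your medium if entry stays weak. Also, leave out any TGF-β used elsewhere in your fibrosis project, because it raises α-SMA and blunts responses even in crowded cultures.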